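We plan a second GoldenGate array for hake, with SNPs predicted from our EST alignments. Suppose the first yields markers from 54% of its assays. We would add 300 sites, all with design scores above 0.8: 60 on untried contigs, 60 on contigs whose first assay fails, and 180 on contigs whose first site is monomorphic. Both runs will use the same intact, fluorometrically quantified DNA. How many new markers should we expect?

Poor template is the usual worry, but your DNA is intact and the same for both runs. I would look instead at how many of your new predictions come from a source that will already have been wrong once.

Predictions drawn from the same evidence tend to be wrong together. When a working test contradicts one, the rest become doubtful, whereas a test that gives no answer contradicts nothing.

Your shared evidence is the contig's alignment. A monomorphic site probably reflects faulty reads or a rare haplotype, which may support the next site too. A failure is probably local, such as an intron under an oligo. Applying 54% throughout would therefore promise too much, at 162 markers.

Monomorphism carries over strongly within a contig, and assay failure barely does. Failed contigs yield about as well as untried ones, and roughly 1.5 times as well as monomorphic ones, although that ratio rests on limited evidence. Expect about 65 markers from your 120 untried and failed contigs and another 65 from the other 180, or 130 altogether.

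To do better, move as many of those 180 slots as you can to untried or failed contigs, keeping clear of the failed oligo sites. For any that remain, budget three assays per marker.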